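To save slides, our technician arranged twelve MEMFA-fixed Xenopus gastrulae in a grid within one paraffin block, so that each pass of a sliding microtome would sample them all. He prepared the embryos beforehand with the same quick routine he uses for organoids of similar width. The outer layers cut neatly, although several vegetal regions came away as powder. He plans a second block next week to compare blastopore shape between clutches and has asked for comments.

The change to make comes before the grid is assembled. After an hour of absolute ethanol and an hour of absolute isopropanol, **he should leave the gastrulae in pure xylene overnight, 12–16 hours**, then give them one hour in 65°C wax. Powdery yolk invites the conclusion that xylene made it brittle, but a quick routine may instead leave alcohol that keeps paraffin out. Longer clearing is reported to help such yolky specimens. With only qualitative evidence available, he should first try both clearing times on spare siblings and compare how many sections stay intact.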